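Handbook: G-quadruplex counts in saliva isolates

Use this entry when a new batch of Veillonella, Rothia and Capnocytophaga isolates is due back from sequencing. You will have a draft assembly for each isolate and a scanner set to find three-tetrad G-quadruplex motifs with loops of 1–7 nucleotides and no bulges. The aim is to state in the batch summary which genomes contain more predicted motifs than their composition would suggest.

Always calculate both a whole-contig and a local expectation. In oral bacteria, the local comparison removes roughly four of every five enrichment calls made with the genome-wide one.

1. Count motifs in the real assembly and save the settings. Every randomized copy must be scanned identically for the counts to be comparable.

2. Make 10–50 copies by shuffling each contig with dinucleotides preserved. Their mean count is the baseline. Do not substitute length × (GC/2)^12, which runs low for GC-poor genomes and high for GC-rich ones.

3. Make another 10–50 copies, using the same shuffle inside non-overlapping 1-kb windows. This is the step most likely to change your answer. The probable reason is that whole-contig shuffling flattens G-rich patches, where motifs are much more likely, but that explanation is only partly tested. Record the window size, as the best value is unsettled.

4. Add copies if either mean is near zero. A tiny denominator makes large observed-to-expected ratios unreliable.

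5. For each null, calculate the Poisson probability of a count at least as high as the real one. Apply Benjamini–Hochberg correction across the batch to account for testing many genomes.

6. Compare expectations as well as verdicts. When both agree, the conclusion holds at both scales. When only the verdict differs, it is borderline. When the local expectation rises clearly toward the real count, the excess depends on scale.

7. If either test shows an excess, list motif sequences found more than once. Repeats sometimes contribute, and step 6 cannot separate them from diffuse patches.

8. Put both results in the summary. For an excess lost locally, write "shared with surrounding sequence" and avoid "due to chance", since the windows include the motifs' own guanines. Where neither test passes, claim no excess. Where both pass, write "enriched" and leave out claims about selection or folding in cells.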